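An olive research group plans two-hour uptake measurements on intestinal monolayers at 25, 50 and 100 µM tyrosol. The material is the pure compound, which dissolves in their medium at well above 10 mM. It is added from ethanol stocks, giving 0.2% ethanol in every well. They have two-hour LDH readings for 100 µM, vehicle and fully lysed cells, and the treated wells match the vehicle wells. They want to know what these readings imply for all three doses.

Start with how the signal arises. Lactate dehydrogenase (LDH) stays inside intact cells and escapes when their membranes are damaged. Let V be the vehicle reading, which includes medium background and ordinary leakage. Let L be the reading after full lysis. The additional signal available for release is then L − V.

If treatment releases a fraction f of that enzyme, and the assay is within its linear range, the treated reading is T = V + f × (L − V). Rearranging gives:

Percentage release = 100 × (T − V) / (L − V).

Extending this result to lower doses requires that adding less material means less exposure. That link can fail when a crude ethanolic plant extract is diluted into medium. Harmful hydrophobic constituents may precipitate at high doses, so the top dose can look harmless while lower ones cause leakage. Such a preparation needs a dilution series covering the working doses, along with a solubility check.

Here the material is a single compound, used at least a hundredfold below its solubility in the medium. It stays dissolved, and there are no accompanying constituents to drop out. Exposure therefore follows the nominal concentration, and 100 µM is the most demanding condition. The usual procedure applies.

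1. Confirm that replicates agree and that the lysis reading is well above vehicle and within the assay's range.
2. Average the replicates to obtain T, V and L.
3. Calculate percentage release. Because T matches V, it is approximately zero.
4. Compare that value with the chosen limit, for which 10% is a reasonable convention.
5. Accept 100 µM and, by inference, 25 and 50 µM, at the same ethanol content and exposure time.

The group can go ahead with its two-hour uptake measurements at all three doses.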